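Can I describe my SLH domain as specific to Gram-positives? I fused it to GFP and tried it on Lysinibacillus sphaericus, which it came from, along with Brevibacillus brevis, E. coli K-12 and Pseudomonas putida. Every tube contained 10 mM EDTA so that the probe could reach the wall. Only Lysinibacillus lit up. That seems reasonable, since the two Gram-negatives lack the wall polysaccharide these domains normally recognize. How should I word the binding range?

For now, call all three dark species unresolved, including Brevibacillus. EDTA strips lipopolysaccharide and disturbs S-layers, so your attempt to expose one ligand may have removed another. Lacking the textbook polysaccharide does not settle the matter, since SLH binding to intact E. coli is possible. The evidence is limited and the surface ligands are unidentified, so test your own strains.

Divide each of the four cultures in half. Give washed, exponentially growing cells about 0.16 µM fusion in 50 mM Tris-HCl, pH 7.4, adding 10 mM EDTA to one half only. Incubate for an hour at 37°C, wash twice and score cells that look intact under phase contrast.

The untreated halves give you the native binding range. A species that glows there belongs in it, even if EDTA extinguishes the signal. If both halves stay dark, report no detectable binding to that strain.

Check unexpected positives against GFP alone and a binding-site mutant that you have already shown fails to label Lysinibacillus.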